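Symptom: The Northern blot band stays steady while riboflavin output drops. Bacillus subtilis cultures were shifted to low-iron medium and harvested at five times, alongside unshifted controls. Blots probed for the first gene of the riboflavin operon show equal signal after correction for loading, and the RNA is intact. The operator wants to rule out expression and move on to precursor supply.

Reprobe for each remaining gene before ruling out expression. At every harvest, divide each gene's loading-corrected signal by its control value, and plot the ratios, with confidence intervals from replicate cultures, beside riboflavin per cell. Keep the genes separate, because averaging can cancel opposite responses.

Your probe sees only RNA containing its target. Internal starts, premature stops or uneven decay could lower one neighbour and raise another while that band holds steady. For now, report no detected change in the probed gene. Clear the whole operon only when every interval excludes a meaningful change.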